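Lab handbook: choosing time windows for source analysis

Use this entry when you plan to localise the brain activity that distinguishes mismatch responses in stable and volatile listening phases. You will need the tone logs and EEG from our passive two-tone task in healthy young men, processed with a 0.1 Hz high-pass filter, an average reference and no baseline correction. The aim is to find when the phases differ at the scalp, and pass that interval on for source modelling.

1. Record the trial rule below in your plan first. The source work depends on detecting the scalp interaction, and with our preprocessing the traditional five-repetition criterion sometimes misses it despite a strong overall mismatch response. You could be left with no interval to model.
2. Accept as a deviant any pitch change preceded by two or more identical tones. This defines deviance less specifically but retains more trials. Too few trials, along with slow drift, is the likely reason that the stricter criterion falls short.
3. List the repeated tones that also have two or more identical predecessors, so that standards meet the same history requirement.
4. For each preceding run length, keep only as many of those standards as there are deviants. Never skip this, because the known benefit comes from the shorter minimum and the matching used together.
5. Compute deviant minus standard in each phase and compare the phases. Correct across sensors and times, since you are searching both.
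6. Take any interval that survives, together with these same trials, forward to source modelling.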